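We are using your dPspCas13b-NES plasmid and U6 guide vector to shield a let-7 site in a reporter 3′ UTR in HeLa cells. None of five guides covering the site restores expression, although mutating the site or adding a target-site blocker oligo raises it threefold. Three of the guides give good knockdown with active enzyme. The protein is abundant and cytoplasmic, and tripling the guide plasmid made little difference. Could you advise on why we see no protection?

The likeliest explanation is too little cytoplasmic guide. U6 guides stay mostly nuclear even when the protein is exported, so extra plasmid may help little. Knockdown needs only a transient encounter, whereas protection needs sustained binding.

Move your three validated guides into a U1 cassette, which gets them capped and exported. Use the human U1 promoter (about 400 bp), a starting adenosine, the 30 nt spacer and direct repeat, the native downstream region (about 10 nt) and the 3′ box. Omit the entire snRNA body, whose Sm site triggers re-import. The gain may vary, so compare U1 and U6 with the same protein, each against its own non-targeting control.

If protection stays weak, consider these causes:

1. Argonaute outcompetes the complex. Immunoprecipitate dCas13b and measure reporter RNA against a non-targeting guide, with and without a let-7 inhibitor. Enrichment that rises with the inhibitor supports competition. Express protein and guide 24 hours before introducing five- to tenfold less reporter, for a head start.
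2. The complex binds but leaves the seed match accessible. Strong enrichment without rescue would fit this. Shift your guides in 3 to 5 nt steps, placing the seed match near the spacer's centre.
3. Binding itself lowers expression, masking protection. Compare targeting and non-targeting guides with the let-7 inhibitor, which, unlike the site mutation, preserves guide pairing. If targeting reduces expression, try another guide position or untagged dCasRx with its own U1 guides.

Run the third comparison while cloning, since it takes only one transfection. If these changes give no rescue, use your blocker oligo, or edit the endogenous site if you need a lasting effect.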